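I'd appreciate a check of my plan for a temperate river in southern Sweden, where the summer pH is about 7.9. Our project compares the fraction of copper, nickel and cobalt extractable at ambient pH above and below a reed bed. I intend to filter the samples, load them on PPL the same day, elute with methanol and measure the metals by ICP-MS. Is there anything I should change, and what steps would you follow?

Your plan fits your question. Loading river water unadjusted is a drawback when the aim is to collect as much metal as possible, since pH 2 gives about double the copper and nickel and four times the cobalt. Your project, though, measures the fraction extractable at ambient pH. An acidified sample would give a different fraction, whatever the reason for its higher yield, so natural pH is the right condition.

I would proceed like this.

1. Collect replicate samples above and below the reed bed in acid-cleaned, thoroughly rinsed bottles, and record the pH at each site.
2. Filter at 0.7 µm. Keep the water for extraction cool and dark, and add no acid preservative to it.
3. Take a separate portion of each filtrate for total dissolved metals, and preserve that portion in your normal way.
4. Condition 200 mg PPL cartridges with methanol and rinse them with unacidified ultrapure water, making sure that no cleaning acid remains.
5. Confirm that each sample is still close to its field pH, then load 500 mL. Use the same flow rate and holding time for both sites.
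6. Rinse with a little unacidified ultrapure water, dry the cartridges, and elute with about 1 mL of methanol. Prepare the eluates for ICP-MS as usual.
7. Carry blanks through the same procedure and subtract them.
8. For each element, divide the corrected amount in the eluate by the volume loaded. Divide that concentration by the total dissolved concentration to obtain the extractable fraction, and compare the difference between sites with the scatter among replicates.

Expect the fractions to be small. That is normal for this extraction and gives you no reason to alter it. Load at the river's own pH as you intended, and report metal extractable by PPL at ambient pH, with the measured pH beside each value.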